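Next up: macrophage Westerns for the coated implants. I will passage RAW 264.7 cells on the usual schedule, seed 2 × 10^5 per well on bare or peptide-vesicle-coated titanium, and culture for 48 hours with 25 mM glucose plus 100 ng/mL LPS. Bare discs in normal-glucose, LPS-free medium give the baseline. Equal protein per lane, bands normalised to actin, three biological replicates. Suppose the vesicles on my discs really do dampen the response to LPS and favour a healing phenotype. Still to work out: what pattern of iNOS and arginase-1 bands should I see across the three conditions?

If these blots misled despite tidy controls, one candidate would be the state of the cells before seeding. RAW 264.7 cells can be activated by overgrowth, rough harvesting or stray endotoxin, and actin would not reveal it. However, all three conditions share that history, so substantial activation would appear as iNOS in the baseline lane. Only subtle priming could stay hidden, and it would have to rival 100 ng/mL LPS to obscure the comparison. That is unlikely with routine passaging, and it would not selectively favour coated discs.

A second possibility lies in interpretation, because arginase-1 is not exclusive to healing macrophages. LPS can induce it by 48 hours, so the stimulated bare discs need not fall below baseline. This could mask the coating's effect if LPS alone drove expression near its maximum, but such induction is usually modest compared with a strong healing programme. The informative comparison is coated against bare titanium in the same stimulating medium.

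The expected pattern is therefore iNOS, at about 130 kDa, faint or absent at baseline, strongest on bare titanium with high glucose and LPS, and clearly reduced on coated titanium, though probably still above baseline. Arginase-1, at about 35 to 40 kDa, should be low at baseline, low or modestly raised on stimulated bare discs, and strongest on coated discs. With actin even across lanes, lower iNOS together with higher arginase-1 on the coating would support the proposed shift towards healing.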